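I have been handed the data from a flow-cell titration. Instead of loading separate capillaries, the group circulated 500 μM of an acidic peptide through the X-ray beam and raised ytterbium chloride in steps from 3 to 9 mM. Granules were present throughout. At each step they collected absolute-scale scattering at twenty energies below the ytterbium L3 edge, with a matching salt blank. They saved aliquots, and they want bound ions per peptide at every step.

My first thought is a uniform peptide–ytterbium sphere, but what would that count? The blank removes salt at its bulk concentration, leaving any extra that has gathered inside the granules. I would be calling all of that bound, and could be high by an order of magnitude. Flowing the sample changes none of this. Above all, I need to give the salt its own place in the model.

I will start by solving I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at each q, using ytterbium's anomalous corrections f′ and f″, and checking that I_R ≥ I_C²/I_S.

My spheres will have lognormal radii and contain intermixed peptide·Ybₓ, peptide-free YbCl₃ and water, at volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂. Each solute has number density nᵢ = φᵢdᵢN_A/Mᵢ, from its mass density and formula mass. With Zᵢ electrons per formula and nᵢ converted to Å⁻³, the contrast is Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂). The metal density is n_Yb = xn₁ + n₂.

Next I will fit I_S = Δρ²P, I_C = Δρ·n_Yb·P and I_R = n_Yb²P together. Here P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized amplitude. I will vary x, N, both densities, both fractions, the mean radius and the width. The group gets x, because n_Yb/n₁ would put the salt back in.

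Can I trust the split? The phases share a form factor, so scattering cannot fix it uniquely. I will map chi-squared against x, refitting everything else within plausible bounds, and record how those bounds move the answer. I must also check that x times the aggregated peptide concentration does not exceed the ytterbium added.

The salt phase is an inference with little testing behind it, so I will pellet, wash and redisperse the aliquots, then measure metal by ICP-OES and peptide by ultraviolet absorbance. Wherever x is loosely constrained, I will prefer that ratio.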